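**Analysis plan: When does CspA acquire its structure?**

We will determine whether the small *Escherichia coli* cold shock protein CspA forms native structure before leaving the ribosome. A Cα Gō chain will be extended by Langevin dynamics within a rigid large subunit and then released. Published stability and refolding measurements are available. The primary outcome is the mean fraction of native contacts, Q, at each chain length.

**Rationale.** The addition interval will be validated before Q is interpreted. A fast schedule cannot be treated as giving a lower bound on structure, because residues delivered faster than the chain moves down the tunnel appear to accumulate and form additional contacts. This concern holds even if CspA folds entirely after release.

**Calibration.** The contact energy will be tuned to the experimental folding free energy. It will not be increased to hasten folding, which risks trapping partly folded chains.

**Initial timing.** The provisional interval will equal the cellular time per residue multiplied by the simulated refolding time and divided by the experimental refolding time. We will also record escape times after release and flag intervals far below them. This flag is advisory only.

**Primary acceptance criterion.** We will generate 48 independent trajectories at the provisional interval and 48 at a tenfold longer one. At each length, Q will be averaged within each trajectory, and the mean and standard error will be calculated across trajectories. Agreement is required along the whole profile, since matching final structures could conceal differences during growth. If the profiles differ, the longer interval becomes the new candidate. Production will use the shortest interval that passes, and no acceleration will be adopted without a fresh comparison.

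**Diagnosis of excess contacts.** A faster setting that elevates Q will be rejected. Because the crowding interpretation rests on little evidence, we will compare tunnel residue counts at identical lengths, suspend elongation to see whether the excess relaxes, and repeat both schedules without the ribosome.

**Control for missed folding.** Partly folded conformations will be prepared inside the tunnel under strengthened contacts and continued at the calibrated energy. Rapid melting will be read as evidence that low Q arises from instability. Persistence will leave insufficient folding time open as an explanation.

**Scope.** The accepted interval will apply only to our friction and tunnel geometry. Any crowding will be reported as a property of the simulation.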